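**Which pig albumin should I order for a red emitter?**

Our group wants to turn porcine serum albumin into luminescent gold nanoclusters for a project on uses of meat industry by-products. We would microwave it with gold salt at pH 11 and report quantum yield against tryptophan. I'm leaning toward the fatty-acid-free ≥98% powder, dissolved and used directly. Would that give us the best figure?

**Best answer:** Fatty-acid-free does not automatically mean brightest. With Sigma-Aldrich bovine albumin, microwaved at pH 11 and left undialyzed, giving defatted protein six palmitic acid molecules apiece lifts quantum yield by about a quarter. That is the top performer, while non-defatted ≥98% is the pick for use without additives. Non-defatted ≥96% falls roughly 30% below it.

The gain is untested for pig albumin, so six equivalents is a starting dose. Per 40 mg of protein, that means about 62 µL of palmitic acid at 15 mg/mL in ethanol.

Order the defatted ≥98% powder and build a comparison into your first three batches. Immediately after synthesis, divide each into thirds. Leave one alone, give one about 21 µL of ethanol, and give the last about 21 µL of the stock. Hold them at 4 °C and measure on day four.

Your working expectation is that palmitic acid beats ethanol, in which case keep it. An equal rise in both points to the solvent, and no rise means using plain non-defatted ≥98% protein. Put palmitic acid on the same order as the albumin.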